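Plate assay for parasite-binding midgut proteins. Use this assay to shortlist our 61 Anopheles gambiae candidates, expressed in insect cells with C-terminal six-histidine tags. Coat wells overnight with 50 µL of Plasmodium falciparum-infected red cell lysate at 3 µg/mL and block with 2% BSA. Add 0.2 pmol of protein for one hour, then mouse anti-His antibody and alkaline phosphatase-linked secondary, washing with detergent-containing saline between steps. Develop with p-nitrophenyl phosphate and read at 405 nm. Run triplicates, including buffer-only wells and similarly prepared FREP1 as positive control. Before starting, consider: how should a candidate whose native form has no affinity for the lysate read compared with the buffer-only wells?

Your candidates differ from their native forms by carrying a tag, so it is worth asking whether six histidines could hold a protein on this coating. Histidine can coordinate haem and metal ions, and infected red cells contain plenty of haem. However, 0.2 pmol in an assumed 50 µL is only about 4 nM, and each well receives at most 150 ng of lysate. To give appreciable signal, the tag would need a fairly tight interaction that survives repeated detergent washes and two antibody incubations, while remaining accessible to anti-His. Most of the haem is enclosed in haemoglobin or packed into haemozoin, there is no nickel-chelate surface, and the tag carries little charge at neutral pH. With BSA blocking as well, I'd expect its contribution to be small.

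The other concern is that P. falciparum makes histidine-rich proteins, notably HRP2, which some anti-His antibodies recognise. That could produce colour without any candidate present. But provided your buffer-only wells receive the lysate and both antibodies, they will contain the same background as the candidate wells. It would reduce your working range, and would only spoil the comparison if it were strong enough to crowd out the FREP1 signal, which you will see on the first plate.

A candidate with no affinity for the lysate should therefore wash away and read about the same as the buffer-only wells, with FREP1 clearly above both. That baseline may be higher than substrate alone, so subtract the buffer-only value and read while the colour is still developing linearly. The assay is reasonable for shortlisting as written. Bear in mind that a hit means binding to something in infected-cell lysate, so testing the shortlist against uninfected red cell lysate is the natural next step before calling it parasite-specific.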